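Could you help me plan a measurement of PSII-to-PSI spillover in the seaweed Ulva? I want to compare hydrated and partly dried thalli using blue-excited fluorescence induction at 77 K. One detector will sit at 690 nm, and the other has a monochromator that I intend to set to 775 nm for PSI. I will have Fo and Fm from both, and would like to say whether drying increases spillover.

A quick ratio of your two Fv/Fm values would count direct PSII emission as spillover, and any change in its share as an effect of drying. Going far out is no assured escape. In State 1 cucumber, spinach and Alocasia leaves, Fv/Fm is lowest near 750 nm and climbs towards 780 nm, taking apparent spillover with it. That pattern is not established in algae, so you need your own scan.

Give all thalli the same light pretreatment. For both wet and dried material, measure R = Fv/Fm at 690 nm and every 10 nm from 730 to 780 nm, and record the Fm spectrum. Try the wavelength with the lowest R first. If 775 nm gives a higher R, report both.

Calculate S = (R/R690 − γ)/(1 − γ), where γ is the direct PSII share of Fm. This treats 690 nm as pure PSII and intrinsic PSI fluorescence as constant. Begin with γ from 0 to 0.20, a working range for leaves at 760 nm that Ulva could exceed.

Conclude that drying increases spillover only if the increase persists when wet and dried thalli take different γ values.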